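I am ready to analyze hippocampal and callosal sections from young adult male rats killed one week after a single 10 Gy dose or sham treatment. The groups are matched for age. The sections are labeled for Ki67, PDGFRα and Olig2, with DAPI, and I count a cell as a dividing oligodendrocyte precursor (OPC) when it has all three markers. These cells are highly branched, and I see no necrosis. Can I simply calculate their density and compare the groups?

Yes, you can. The thing to check in this kind of experiment is how the OPCs were identified. When identity rests on NG2 alone, dividing microglia can enter the count, since they can label for NG2 and keep their processes in undamaged-looking tissue. They also become about eight times more numerous under conditions like yours, so an NG2-based count needs Iba1 to exclude them. You require PDGFRα together with Olig2, which already leaves microglia out. No extra stain or correction is needed.

The ordinary workflow will do:

1. Code the slides so that you do not know the treatment, and outline each region using the same landmarks in every rat.
2. Sample sections and fields systematically from a random start. Acquire confocal stacks with planes about 0.5 µm apart.
3. Follow each Ki67+ nucleus through its stack. Confirm that Olig2 lies in that same nucleus and that PDGFRα outlines the cell body around it. Use consistent boundary rules so that no cell is counted twice.
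4. For each animal and region, divide the number of qualifying cells by the sampled volume in cubic millimeters. Sample the hippocampus generously, because at baseline gray matter has only about a tenth the density of dividing OPCs found in white matter.
5. Divide the irradiated mean by the sham mean for each region, and give a confidence interval with the rat as the unit of replication. Show the densities alongside the ratios.

You can call the result a change in the density of proliferating OPCs at one week. Keep the time point in that statement, since the response to a single dose tends to fade over the following couple of months. Whether the OPC pool grows or produces new oligodendrocytes is a separate question that Ki67 counts cannot answer.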